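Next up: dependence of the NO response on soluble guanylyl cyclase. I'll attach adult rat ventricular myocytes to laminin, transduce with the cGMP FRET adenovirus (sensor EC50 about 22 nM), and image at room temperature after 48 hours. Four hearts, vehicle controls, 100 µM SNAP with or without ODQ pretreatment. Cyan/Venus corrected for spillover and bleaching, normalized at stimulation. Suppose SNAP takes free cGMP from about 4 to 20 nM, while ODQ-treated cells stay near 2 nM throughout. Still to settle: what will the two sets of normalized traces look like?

The traces depend on how sensor occupancy changes after the point of normalization. Assuming simple one-site binding, occupancy is the cGMP concentration divided by that concentration plus 22 nM. This gives about 15% at 4 nM, 48% at 20 nM and 8% at 2 nM.

A sensor this sensitive could be saturated by resting cGMP, hiding the NO response. That would require resting levels several times the EC50, roughly 100 nM or more. At 4 nM, about 85% of the range remains available, and even the SNAP response only reaches the middle of the binding curve. A moderate shift in affinity inside cells or at room temperature would alter the amplitude without hiding it.

ODQ also lowers the starting concentration, so the groups are normalized to different baselines. The difference is only about 7% of the sensor's full range and has little effect on scaling. Because it develops during pretreatment, normalization removes it, and it will not appear as a fall after SNAP. It would be visible only in unnormalized ratios or recordings that include ODQ addition.

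Both sets of traces will therefore start at 1. With SNAP alone, cyan/Venus should move clearly away from baseline, probably over seconds to minutes, and level off after a change of about one third of the sensor's full range. This is a rise if cGMP binding reduces FRET, and a fall for the opposite sensor polarity. As a rough illustration, a full ratio range of 30–40% would give a change of about 10–12%, rather than the fivefold change in cGMP. The ODQ traces should stay flat near 1, like vehicle-only controls, supporting dependence of the NO response on soluble guanylyl cyclase.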